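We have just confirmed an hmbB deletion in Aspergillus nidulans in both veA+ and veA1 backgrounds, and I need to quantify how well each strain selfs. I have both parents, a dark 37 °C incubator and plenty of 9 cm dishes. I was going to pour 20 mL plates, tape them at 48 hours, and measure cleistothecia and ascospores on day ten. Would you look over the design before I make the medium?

The most important change is to make your main plates deep and leave them unsealed. With tape, or on unsealed agar of ordinary depth, hmbB deletants mostly produce miniature bodies containing few spores or none. You could underestimate attainable diameter by about half while both parents looked perfectly healthy.

First, dispense 40–45 mL per dish for all four strains. Use complete medium, with minimal medium alongside if you can. Space the inocula so that every colony retains a free margin, and pair each mutant with its own veA parent.

Incubate in total darkness at 37 °C with the lids simply resting in place. Avoid Parafilm and airtight containers throughout. Keep your taped plates as one comparison and add unsealed 20 mL plates as another. The mutant seems to need moderate oxygen restriction, but support for that is limited and indirect, and these comparisons will show what works with your dishes.

Replace day ten with harvests at two, four and six weeks, using separate plates and checking for drying. Mutant bodies need four to six weeks to hold tens of thousands of spores or more. Viability starts at only about one in a hundred and is essentially gone by six weeks, making four a sensible compromise.

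At harvest, inspect the colony perimeter, where the occasional normal-sized cleistothecia develop. Score these separately from the miniatures and note how common each class is. Clean at least ten, measure them, and crush each separately for counting. Confirm microscopically that you are counting ascospores, because defective bodies contain reddish granules.

Next, spread 100,000 or more mutant spores, pooled if necessary, and calculate percentage viability as 100 × colonies / ascospores plated. Expect it to stay low even on deep agar. The parents should give bodies of about 180–300 µm with 100,000 to a million spores, roughly a third viable.

Finally, state the volume, closure, age and sampling position beside every fertility value.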